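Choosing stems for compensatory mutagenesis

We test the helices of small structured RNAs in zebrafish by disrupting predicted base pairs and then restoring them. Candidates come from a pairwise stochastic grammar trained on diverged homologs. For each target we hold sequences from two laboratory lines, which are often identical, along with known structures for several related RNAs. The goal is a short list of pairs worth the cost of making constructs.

The usual approach is to fold the two lines' sequences together, assuming that a duplicate does no harm. However, the grammar may read universal conservation as evidence for pairing, so constructs get spent on pairs that do not exist.

1. Measure identity before folding. Exact matches can lower the percentage of predicted pairs that are correct by up to roughly ten points, with no more true pairs found. A penalty for near matches is plausible but unconfirmed.
2. Replace a matching partner with a homolog of about 55–80% identity. This step matters most because informative substitutions improve both recovery and reliability.
3. Fold the target alone if only duplicates exist, since this avoids the conservation bias.
4. Check your model, because evidence beyond short RNAs and a single grammar is lacking. Train the single-sequence and pairwise grammars on the same structures, then fold known RNAs alone, against themselves and against homologs. Score only the target for sensitivity (correct/reference pairs) and positive predictive value (correct/predicted pairs). A fall in the latter alone reveals overcalling.
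5. Design mutants from step 2 or 3. Pairs appearing only in self-comparison have no additional evolutionary support.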